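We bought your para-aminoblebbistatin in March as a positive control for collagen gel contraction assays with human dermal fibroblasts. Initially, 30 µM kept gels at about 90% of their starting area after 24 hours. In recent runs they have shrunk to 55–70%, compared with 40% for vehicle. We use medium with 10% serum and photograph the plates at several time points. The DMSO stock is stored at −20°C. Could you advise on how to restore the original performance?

The likeliest cause is a weakened stock, since repeated thawing admits moisture and can cause precipitation. Brief photography is unlikely to matter.

1. Prepare fresh stock in anhydrous DMSO and freeze single-use aliquots, ideally at −80°C.
2. Compare old and fresh stocks at 30 µM on one plate with matched vehicle. If only fresh stock holds gels near 90%, discard the old one.
3. If both underperform, return to your original passage range, cell density, and serum and collagen lots, since stronger contraction can overcome partial inhibition.
4. Include the gel volume when calculating the dose, and pretreat for an hour before release.

If contraction persists, try 50 and 100 µM with a viability check, and send us your lot number and comparison results.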